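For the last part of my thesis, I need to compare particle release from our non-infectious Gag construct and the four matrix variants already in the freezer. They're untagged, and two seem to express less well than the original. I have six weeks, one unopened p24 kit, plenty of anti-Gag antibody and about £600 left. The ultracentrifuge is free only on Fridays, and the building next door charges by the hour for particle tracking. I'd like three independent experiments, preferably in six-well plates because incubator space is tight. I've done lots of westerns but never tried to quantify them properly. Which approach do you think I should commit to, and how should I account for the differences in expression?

I'd commit to quantitative westerns of pelleted particles and matching lysates. You have the antibody and experience, and measuring both fractions accounts for expression. Calculate release efficiency as particle Gag divided by particle plus cellular Gag, correcting each for the fraction loaded.

1. Use week one for a pilot. Run twofold dilutions of both fractions to find the linear range, and check that your antibody recognizes capsid, since matrix changes could alter a matrix epitope.
2. In weeks two to four, do one independent transfection weekly, with all five constructs and an empty vector in duplicate wells. Transfect on Wednesday with about 1 to 2 µg DNA per well for a Friday harvest.
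3. Include the original construct at half and quarter DNA doses, topped up with empty vector. Release can depend on Gag concentration, so this lets you compare the weak variants at matched expression.
4. Clear the medium, filter at 0.45 µm and pellet through 20% sucrose at 100,000 × g for 90 minutes. Mark where the invisible pellet will be, and resuspend in 40 µL sample buffer. Lyse the cells in 200 µL. Pool duplicates if rotor places are short.
5. Start by loading a quarter of each pellet and 5% of each lysate, with a reference dilution series on every blot. Use fluorescence or unsaturated camera exposures, subtract local background and check lysate loading by total protein stain.
6. Plot all three experiments relative to the original, with cellular expression alongside. Analyze log efficiencies with experiment as a blocking factor and Dunnett's comparisons.

That leaves two weeks for repeats and writing, and the money for membranes and secondary antibody. If you miss a Friday, two hours at about 20,000 × g in a chilled microfuge can work, provided you check recovery and treat all samples alike.

Keep frozen medium for the ELISA in case bands are too faint, first confirming that the kit detects uncleaved Gag. Pellet that medium too and assay the pellet in the kit's lysis buffer, because Gag that fails to assemble may still leave cells in soluble form, so whole medium could hide a variant's release defect. I'd skip particle tracking, which also counts cellular vesicles.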